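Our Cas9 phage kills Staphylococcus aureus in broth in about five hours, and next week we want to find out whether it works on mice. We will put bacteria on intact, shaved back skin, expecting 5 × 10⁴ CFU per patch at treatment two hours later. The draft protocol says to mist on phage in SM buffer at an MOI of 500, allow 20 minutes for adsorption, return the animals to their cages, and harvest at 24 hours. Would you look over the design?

A quick negative from this protocol could lead you to discard a good construct. The mist will probably be dry before your adsorption period ends. Injected bacteria still have to make Cas9 and its guide, and they probably do that poorly without water.

Deliver the phage in a sterile, antimicrobial-free hydrogel, after checking that it leaves phage activity and bacterial viability intact. You need 500 × 5 × 10⁴ = 2.5 × 10⁷ particles per patch, or 10 µL at 2.5 × 10⁹ per mL. Fold that into 40 µL of gel, spread it across the patch under anesthesia, and leave it wet. Let each mouse wake alone, away from loose bedding.

Check beforehand that patches stay moist for your five hours. If they do not, give every group more gel or a non-absorbent cover, and recover bacteria from the covers too.

Include plain gel and non-targeting phage in gel, and subtract the targeting group's mean log₁₀ CFU from the non-targeting group's. The hydration explanation is unproven, so keep a buffer group for each phage to see whether the vehicle matters.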